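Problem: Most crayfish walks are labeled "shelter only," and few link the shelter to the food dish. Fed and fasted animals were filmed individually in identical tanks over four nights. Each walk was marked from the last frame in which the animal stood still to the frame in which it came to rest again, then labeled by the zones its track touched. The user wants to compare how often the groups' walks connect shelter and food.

Diagnosis: A surplus of single-zone labels can be an artifact when events are cut out by a speed threshold. The slow beginning and end are lost, so a journey can look like activity at one end. In that case, events need relabeling with about a second of track added on each side.

These walks, however, run from rest to rest. Each already contains its origin and destination, so the labels can be used as they stand. Extra track would only add stationary frames or part of a different walk.

Action: Proceed with the ordinary comparison.

1. Make the usual checks for lost tracking and for zone outlines that match the shelter and dish in each video.
2. Calculate counts, durations and speeds using the existing start and end frames.
3. Keep one label per walk: shelter, food, both or neither. Tabulate the labels by animal and night.
4. Fit the multilevel multinomial model log[P(category)/P(neither)] = feeding group × night + animal-specific intercept and night slope. This allows for each crayfish contributing many walks.
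5. Compare the groups' predicted probabilities of "both," with uncertainty intervals. Avoid relying on raw coefficients, particularly if one group seldom has a "neither" walk. Give connecting walks per hour too, since a group can have a smaller share of them simply by making more walks of other kinds.
6. To separate outward trips from returns, sort the "both" walks by which zone was visited first.

Interpretation: Report that most walks touched the shelter without reaching the food. This category can include excursions onto open floor, so it does not mean the animal remained hidden. State the rest-to-rest definition in the methods, and treat the scarcity of uninterrupted trips between shelter and dish as a real feature of the behavior.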